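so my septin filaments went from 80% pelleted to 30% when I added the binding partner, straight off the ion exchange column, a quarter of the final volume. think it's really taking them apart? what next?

My bet is salt carried in with the partner. If it eluted at 300 to 400 mM NaCl, a quarter volume adds 75 to 100 mM, enough to take a 50 mM reaction into the range where septin filaments shorten and pellet poorly.

Estimate the fraction's salt from the conductivity trace, then spin three reactions side by side: septins with assay buffer, with matched elution buffer, and with partner exchanged into assay buffer. Keep the final septin concentration identical, since dilution can also reduce pelleting. Filtrate from spinning the partner in a rinsed concentrator makes an ideal matched buffer, covering pH too. Spin the partner alone as well, in case it precipitates in low salt, and run all supernatants and pellets on a gel.

If buffer alone gives about 30%, you have your answer. Desalt the partner from now on or, if it needs salt, concentrate it and adjust the other components to hold the final level near 50 mM.

If only the exchanged partner lowers pelleting, the effect is probably real. Titrate it against preformed filaments and look by negative stain or fluorescence before calling it disassembly, because unbundling can also shrink the pellet, especially in a low-speed spin.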